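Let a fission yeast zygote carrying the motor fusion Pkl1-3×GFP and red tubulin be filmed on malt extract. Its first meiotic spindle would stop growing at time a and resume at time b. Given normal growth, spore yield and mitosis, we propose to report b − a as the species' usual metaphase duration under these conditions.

That figure would be too large. The interval measures metaphase in the filmed strain, so b − a = untagged duration + tag effect.

In fission yeast meiosis I, Pkl1-3×GFP makes the last term positive and also shortens the spindle. Growth, spores and mitosis don't measure that term.

Isolating it requires subtraction. Film about 20 zygotes each with and without the tag, matching medium and tubulin marker. Subtract untagged from tagged mean durations and lengths, separately for assembly, metaphase and anaphase. Keep tagged measurements only where they agree, and report metaphase from the untagged cells.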